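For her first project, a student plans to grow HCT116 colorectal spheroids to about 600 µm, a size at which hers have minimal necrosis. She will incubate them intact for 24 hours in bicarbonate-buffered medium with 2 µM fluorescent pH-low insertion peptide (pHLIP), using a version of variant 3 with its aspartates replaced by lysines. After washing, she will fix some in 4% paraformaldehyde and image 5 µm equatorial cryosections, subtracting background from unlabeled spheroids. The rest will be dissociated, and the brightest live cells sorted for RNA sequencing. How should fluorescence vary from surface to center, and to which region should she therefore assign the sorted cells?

A 600 µm spheroid can plausibly have an acidic interior, even in bicarbonate medium, and ordinary pHLIP could report that. But insertion depends on aspartates becoming protonated and losing their charge. Lysine has a pKa near 10, so it stays positively charged across the roughly 6.5 to 7.4 range I expect here. Her peptide has lost its pH switch and is essentially a non-inserting control. I therefore have no reason to expect acidity to brighten the center.

What remains is transport, adsorption and uptake. Taking a tissue diffusion coefficient of 10 to 50 µm²/s for a peptide of about 4 kDa, crossing a 300 µm radius takes from half an hour to a few hours. Diffusion alone would thus give a nearly flat profile by 24 hours, and washing would remove most of it. However, a cationic, hydrophobic peptide should stick to anionic cell surfaces and be endocytosed. If binding slows penetration tenfold to a hundredfold, equilibration takes many hours to days, while outer cells accumulate label throughout. That favors a bright rim fading inward, although the binding strength is my guess, and weak binding would give dim, fairly even staining.

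Dead cells could trap peptide centrally, but necrosis is minimal and she sorts live cells. Optical attenuation is negligible in 5 µm sections, and unlabeled spheroids account for autofluorescence. Neither that subtraction nor fixation can make the retained signal pH-dependent. The outer 50 µm also holds about 40% of the volume, against under 4% for the central 100 µm radius, so even modest rim enrichment would dominate a bright gate.

I expect fluorescence to fall from surface to center, and calling the brightest cells the acidic core would very likely invert the biology. She should treat them as enriched for the outer layers, provided her sections show that rim before she sequences. If the profile is flat, she should assign them no region.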